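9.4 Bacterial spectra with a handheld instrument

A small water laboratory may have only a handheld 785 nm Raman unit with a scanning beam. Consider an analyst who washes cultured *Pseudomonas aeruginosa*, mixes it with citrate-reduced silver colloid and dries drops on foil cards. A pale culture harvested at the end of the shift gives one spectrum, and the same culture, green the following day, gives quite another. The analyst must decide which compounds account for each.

Whatever the spectrometer, drying seems to liberate substances held inside washed cells. Assigning everything to purines is therefore unsafe, as is judging by colour. Pyocyanin may dominate a pale, late exponential culture's spectrum yet contribute little once the broth is green.

The analyst should harvest early exponential, late exponential and stationary cells at equal density, then match whole spectra against pyocyanin and nucleobase standards. Bands missing from both the final wash and the supernatant of an undried cell-colloid mixture point to release on drying. This explanation is inferred, and timing needs checking for each strain.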